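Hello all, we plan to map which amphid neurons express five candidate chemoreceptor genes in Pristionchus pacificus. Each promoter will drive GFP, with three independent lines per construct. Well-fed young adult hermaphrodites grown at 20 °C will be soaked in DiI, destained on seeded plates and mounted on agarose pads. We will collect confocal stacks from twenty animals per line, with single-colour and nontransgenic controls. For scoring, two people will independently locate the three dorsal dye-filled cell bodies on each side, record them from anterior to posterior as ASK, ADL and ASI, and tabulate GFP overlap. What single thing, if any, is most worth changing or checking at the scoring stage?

The controls cover most of the ways that GFP overlap could mislead. Single-colour and nontransgenic animals address bleed-through and autofluorescence, confocal stacks separate neighbouring cell bodies, and three lines of twenty animals limit the effects of mosaicism and array-specific expression. Two scorers reduce individual error, although both would reproduce any error in the naming rule.

That rule comes from Caenorhabditis elegans, where ASK, ADL and ASI form a dorsal row and all three take up DiI. Using it in Pristionchus pacificus requires both that the homologous cells keep their order and that the same subset fills with dye. The amphid neurons have recognisable counterparts in broadly similar positions, so position is a reasonable starting point. Dye uptake, however, depends on the ciliated endings and their relationship with the surrounding glia, and these endings differ between the species. P. pacificus notably lacks the elaborate wing-shaped cilia of C. elegans.

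There is also a specific doubt, resting on recollection that needs confirming: the ASI counterpart in P. pacificus may fill poorly or not at all, while the ADF counterpart may take up dye. If so, scorers instructed to find three cells could include a different neuron and misname one or more of the trio. Genuine ASI expression would meanwhile appear to lie in an unstained cell. Such errors would recur across every line, with excellent agreement between scorers.

The main risk is therefore systematic misidentification, and the step most worth changing is the automatic naming by order. GFP and DiI cells should first be recorded under neutral positional labels, with names assigned only after their positions and processes in a few good stacks have been matched to the electron microscopic anatomy of the P. pacificus amphid, paying particular attention to the supposed ASI.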